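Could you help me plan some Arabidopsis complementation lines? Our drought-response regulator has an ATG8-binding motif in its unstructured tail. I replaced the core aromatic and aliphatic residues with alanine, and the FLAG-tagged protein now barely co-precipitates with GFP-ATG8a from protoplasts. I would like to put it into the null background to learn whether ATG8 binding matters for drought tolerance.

A co-precipitation band arises from binding to the particular bait you supplied. Your plants make nine ATG8 isoforms, and the other eight remain untested. With the six human paralogs, a double-alanine mutant can lose LC3B yet keep most partners and work normally. Similar behavior here would give you a misleading rescue.

Before transforming, make a companion construct lacking the core and its C-terminal flank. Try −1 through +8 relative to the aromatic residue, guided by plant conservation and a peptide model, and preserve any targeting signal.

Next, run wild type and both mutants against the entire family, ATG8a through ATG8i, plus free GFP. Include nuclear material, and use the plant receptor NBR1 to check the baits. Correct each FLAG eluate for its input and captured bait. A mutant qualifies only if it repeatedly loses most binding to every wild-type partner while accumulating, localizing and turning over normally.

Complement with both, favoring the substitution if it qualifies. The deletion's support is limited to one protein and may not extend to plants, so cross-check any phenotype by reducing the relevant ATG8s.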